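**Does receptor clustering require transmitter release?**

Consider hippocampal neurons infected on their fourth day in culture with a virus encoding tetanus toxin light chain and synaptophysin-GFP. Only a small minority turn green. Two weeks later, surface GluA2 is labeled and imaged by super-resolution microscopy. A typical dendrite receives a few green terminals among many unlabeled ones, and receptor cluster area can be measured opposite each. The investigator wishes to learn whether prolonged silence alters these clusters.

The unlabeled terminals cannot be assumed active. The toxin acts catalytically, so many terminals may lose VAMP2 without showing GFP, however strict the cutoff. If a fraction f of controls is silent, the measured difference is roughly (1 − f) times the true one.

Take controls from toxin-free cultures instead. Infect sister coverslips on the same day with the toxin virus or a matched synaptophysin-GFP virus, equally sparsely. In both, measure only synapses with clearly GFP-positive terminals, on cells lacking somatic or dendritic GFP. Analyze coverslips as the treated units, blocked by preparation.

Verify the release block by evoked FM dye loading. On parallel coverslips, select terminals by bassoon with the VAMP2 channel hidden, then score uncleaved VAMP2. Estimate f ≈ (q − b)/(s − b), where q, s and b are the VAMP2-negative fractions among unlabeled terminals in toxin cultures, green terminals in those cultures, and toxin-free terminals. This measurement matters because the evidence for hidden silencing is qualitative and comes from one culture system.

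Compare overall activity too, since separate cultures alone cannot establish that an effect is synapse-specific.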